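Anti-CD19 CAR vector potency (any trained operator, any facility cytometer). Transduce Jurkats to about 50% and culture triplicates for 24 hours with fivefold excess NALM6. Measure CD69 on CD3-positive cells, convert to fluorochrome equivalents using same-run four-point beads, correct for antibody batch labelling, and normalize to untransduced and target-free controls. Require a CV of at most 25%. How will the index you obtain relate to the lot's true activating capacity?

Picture one of your CAR-positive Jurkats settling among a fivefold excess of NALM6. It soon meets CD19, displays CD69 within hours, and keeps meeting targets because Jurkats kill poorly. At 24 hours it is still activated, and surface CD69 turns over too slowly for ordinary washing and staining to erase that.

Could another operator or cytometer move the result too much? Raw fluorescence could differ severalfold, but same-run beads experience the same optics and gain, the labelling correction handles antibody batches, and your controls account for basal and tonic activation. With signals in the linear range, what remains is mostly cell condition and handling. That could blur differences of roughly 20%, but is unlikely to hide a severalfold loss.

The transduced fraction also matters, since CAR-negative cells dilute the mean. However, 45% versus 50% changes the specific signal by only about a tenth.

Your index should therefore track the lot's antigen-dependent activating capacity at matched transduction, and be comparable across operators and instruments within assay precision. Read it as a relative measure, with titre reported separately because you adjust the dose to reach 50%.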